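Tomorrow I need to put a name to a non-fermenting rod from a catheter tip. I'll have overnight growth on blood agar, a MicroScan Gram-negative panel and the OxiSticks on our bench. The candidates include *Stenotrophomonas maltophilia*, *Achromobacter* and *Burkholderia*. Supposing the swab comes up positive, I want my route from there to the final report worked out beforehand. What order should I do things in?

I can't just type in the positive and take the top name. Oxidase goes into the biotype number, and that single entry can make *S. maltophilia* come out as something else with a convincing probability. Some isolates are positive by OxiSticks yet negative when retested by Bactident. A product difference is the likely explanation, though lot, culture condition or reading technique could contribute.

First I'll derive two biotypes from my one set of wells, positive and negative, and look up both in LabPro. If one gives *S. maltophilia* and the other doesn't, I know that the entry matters. I still mustn't pick whichever suits my hunch.

Next I'll get hold of a second product and run it beside OxiSticks on a single fresh subculture, with positive and negative controls. Someone who hasn't seen the names can read each test at its specified time, and both readings go on the worksheet.

If both are negative, I'll take the negative biotype, with at least 85% as high probability. If either is positive, I'll hold the name and request MALDI-TOF.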